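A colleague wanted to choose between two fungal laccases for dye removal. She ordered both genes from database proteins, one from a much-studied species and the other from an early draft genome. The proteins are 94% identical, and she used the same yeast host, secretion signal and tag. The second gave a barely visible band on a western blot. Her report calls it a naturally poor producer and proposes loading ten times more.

The weak protein's sequence rests on a single early assembly. Synthesis reproduces any mistake in that assembly, and neither matched constructs nor 94% identity excludes a damaging one. The RefSeq entry for rhesus lymphocryptovirus gH illustrates the danger: a likely assembly error around residue 614 leaves a full-length protein that lacks a cysteine and expresses very poorly. That is only one gene, so the laccase needs its own check.

She should find independent reads, ideally from the same strain, or sequence the gene from the fungus. She should then align both versions with other laccases, looking at each residue for lost conserved cysteines, new prolines and mismatches beside gaps. Where these occur, the native DNA may show a briefly shifted frame.

If reads and conservation favour a correction, she should change that segment alone and compare all three constructs on an unsaturated, equally loaded dilution series. Restored expression would implicate the segment. If the sequences agree or the repair fails, she should examine transformation, secretion and true species differences. Heavier loading repairs nothing.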